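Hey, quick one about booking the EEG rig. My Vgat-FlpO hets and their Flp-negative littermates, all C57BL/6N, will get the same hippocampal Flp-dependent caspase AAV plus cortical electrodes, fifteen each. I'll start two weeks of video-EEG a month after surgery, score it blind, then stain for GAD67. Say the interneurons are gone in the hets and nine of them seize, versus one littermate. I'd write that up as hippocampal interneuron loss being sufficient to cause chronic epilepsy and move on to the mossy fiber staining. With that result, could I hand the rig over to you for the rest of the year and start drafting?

How would most people read nine of fifteen against one of fifteen? They would credit the ablation. Losing inhibition is a credible cause of seizures, and that gap is unlikely to be chance. Both groups share the virus, surgery and background. Scoring is blind. So general AAV toxicity and observer bias explain little.

Could the hets seize even with their interneurons intact? I have to ask what else separates the groups. Only the hets carry the driver allele. The usual Vgat-FlpO lines are insertions into Slc32a1 itself, which encodes the transporter that loads GABA and glycine into vesicles. An insertion designed to preserve a gene can still reduce its expression or function. That could weaken inhibition throughout the brain.

Wouldn't one normal copy protect them? It may well do so. But I can't assume that for seizure susceptibility, especially after a hippocampal injection and electrode implantation. Would you have noticed already? Not necessarily. Occasional seizures are easy to miss in the home cage.

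Do your other measurements settle it? GAD67 staining supports cell loss, but doesn't show that the loss caused the seizures. Cortical electrodes can't establish a hippocampal onset. Mossy fiber sprouting can follow seizures from either cause. Every ablated mouse carries the allele, and no control does.

Which account do I favour? I still think ablation is the likelier main cause. But the allele could produce seizures itself or make the lesion epileptogenic. That is a real risk for a claim of sufficiency, and your result couldn't exclude it.

So please don't give me the rig for the year yet. Add a comparable group of hets given a Flp-dependent fluorophore AAV, with the same electrodes, age and recording window, ideally alongside the others. You can draft the methods meanwhile. If those hets stay about as quiet as the littermates, make the claim and hand the rig over.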